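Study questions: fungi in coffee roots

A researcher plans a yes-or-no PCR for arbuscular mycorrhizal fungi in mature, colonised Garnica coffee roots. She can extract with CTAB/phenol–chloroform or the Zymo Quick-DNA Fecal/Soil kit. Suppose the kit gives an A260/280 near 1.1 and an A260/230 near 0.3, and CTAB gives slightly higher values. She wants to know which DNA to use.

**Which preparation should she choose?** She should choose the kit. In these roots its extracts give the band despite their ratios, whereas CTAB extracts fail at the same nominal input, for reasons still unsettled.

**What should precede discarding a tube?** She should amplify it undiluted and at 1:10, 1:50 and 1:250, each with and without added target DNA to reveal inhibition. Added target alone must amplify, and a no-template control must stay blank.

**What earns an extract its place?** A band without added target does. She should keep that extract and use that dilution.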